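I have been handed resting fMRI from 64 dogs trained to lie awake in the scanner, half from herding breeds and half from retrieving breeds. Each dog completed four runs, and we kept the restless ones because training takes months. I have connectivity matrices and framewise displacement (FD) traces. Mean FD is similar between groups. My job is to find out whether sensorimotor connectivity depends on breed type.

A dog that trembles constantly and one that occasionally jerks could share a mean FD yet disturb connectivity differently. If breeds have different movement habits, I could mistake those for brain differences.

So I need to describe each whole trace. For size and spikiness, I'll take the mean, median, standard deviation, skewness, log maximum, and a gamma fit's shape and log scale. For timing, I'll take the wavelet variance fraction at 0.01–0.08 Hz, the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz, and the three Hurst persistence estimates from MATLAB's wfbmesti.

I'll average over runs, standardize across dogs, extract principal components, and compare breeds on scores and features. About five scores go into my connectivity model.

That number comes from humans and may not suit dogs. I'll therefore regress the scores out of connectivity and see whether the features still predict the residuals, using partial least squares with permutations, adding components until they don't. I'll report this beside the model using only mean FD, remembering that adjustment could also remove real breed differences.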